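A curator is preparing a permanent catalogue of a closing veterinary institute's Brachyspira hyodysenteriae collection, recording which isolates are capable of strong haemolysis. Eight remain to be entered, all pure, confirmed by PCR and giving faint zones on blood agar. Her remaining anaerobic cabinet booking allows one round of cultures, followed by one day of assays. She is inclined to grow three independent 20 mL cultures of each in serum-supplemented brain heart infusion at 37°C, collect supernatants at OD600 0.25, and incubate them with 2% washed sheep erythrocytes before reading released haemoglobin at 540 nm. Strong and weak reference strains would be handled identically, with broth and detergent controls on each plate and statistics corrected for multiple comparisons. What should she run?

A permanent statement that an isolate is capable of strong haemolysis covers more than its behaviour at one point in growth. Harvesting at OD600 0.25 equalises biomass, but it also selects a probably early physiological state. An isolate that releases most of its haemolysin near stationary phase would look weak in all three replicates, even while the strong reference performed perfectly. Faint zones on agar make true weakness the likelier result, but zones also depend on growth and diffusion, so they do not exclude late production in broth. There will be no second round to settle the matter.

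The other components are less troubling. Serum supports growth but can also bind or stabilise haemolysin and contribute colour at 540 nm. The references share those effects and the broth control measures the colour, whereas omitting serum could ruin the only cultures available. Sheep erythrocytes may lyse spontaneously or vary in sensitivity, which the broth, detergent and reference wells will reveal. Purity and PCR confirmation make a weakly haemolytic contaminating species unlikely.

Each 20 mL culture holds enough for repeated sampling without additional flasks. Simply replacing the early harvest with a late one would be risky, since spent medium can contain proteases and activity may decline as well as rise.

She should therefore run the planned triplicates, withdrawing about 2 mL at OD600 0.25 and sampling the same cultures again in late exponential growth and at the plateau, or as late as the booking allows. Every cleared supernatant, including the references, should be frozen promptly at −80°C and thawed once for the assay day. An isolate that reproducibly reaches the strong reference's range at any stage where the two references separate should be entered as capable of strong haemolysis, and the others as weak under the conditions tested.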